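Antibody staining is meant to sort cultured marrow cells into lineages. But mast cells bind antibodies nonspecifically, probably through their granules, and a control omitting the antibodies lets them be miscounted. Matched, irrelevant antibodies expose the binding.

I also read about testing activation domains in rodent malaria parasites by fusing them to the DNA-binding protein TetR. TetR can drive the reporter alone, so releasing the whole fusion with a drug overstates the domain's contribution. Both controls take away too much.

That brings me to next month's work.

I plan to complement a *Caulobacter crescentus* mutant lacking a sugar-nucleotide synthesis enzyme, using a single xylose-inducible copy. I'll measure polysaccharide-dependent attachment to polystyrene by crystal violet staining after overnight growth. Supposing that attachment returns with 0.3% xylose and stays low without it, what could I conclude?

My control also removes two things, so it can't apportion their effects. Xylose resembles the antibody's stickiness or bare TetR, while the enzyme is the specific feature. I could mistake a dietary effect for complementation.

Inducing sugars can reverse metabolic phenotypes themselves. Arabinose restores infection of an *Erwinia pgm* mutant by some phages, with neither an obvious bypass nor measurable polysaccharide recovery. I don't know whether xylose does anything similar.

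I could report only that attachment returned with inducer. To credit the gene, I'll assay wild type, empty-vector mutant and complemented mutant, with and without 0.3% xylose, and require more attachment than the empty-vector mutant shows in xylose.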